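A weak bacterial extract might seem to need more thorough cell breakage. Yet extracts for cell-free protein synthesis also lose activity when given too much ultrasound, possibly because harsh treatment releases nucleic acids and debris that interfere.

Similarly, extra diaminopropane might seem certain to crosslink an acetoacetate polymer more tightly. Instead, an excess lowers the softening temperature, probably because half-attached linkers close into rings. Each process has an optimum that can be overshot.

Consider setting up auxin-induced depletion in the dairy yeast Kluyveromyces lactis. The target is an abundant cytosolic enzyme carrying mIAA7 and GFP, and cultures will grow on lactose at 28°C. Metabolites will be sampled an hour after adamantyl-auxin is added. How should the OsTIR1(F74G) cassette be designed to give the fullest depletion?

An open choice of level invites the maximum, which may lie beyond the peak. Receptor supply matches the ultrasound or linker dose, and enzyme removal matches the useful product. Excess receptor may engage enzyme and ubiquitin ligase separately, an unproven idea resembling the wasted linkers. Surviving enzyme would then make its metabolic role look too small.

In budding yeast, moderate ADH1 expression already provides enough receptor, while very strong TDH3 expression can raise basal degradation and worsen induced depletion. The optimum in K. lactis needs checking. Integrate weak, moderate and strong cassettes at one locus. Compare untreated fluorescence with a receptor-free tagged strain, and select the cassette leaving least enzyme at 60 minutes with acceptable basal loss.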